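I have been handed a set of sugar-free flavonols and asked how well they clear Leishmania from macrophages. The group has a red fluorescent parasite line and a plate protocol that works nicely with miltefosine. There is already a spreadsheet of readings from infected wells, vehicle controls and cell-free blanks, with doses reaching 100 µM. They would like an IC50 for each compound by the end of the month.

Each reading arises from everything in the well that emits through the red filter, and that can include flavonol associated with macrophages. At tens of micromolar, I could be losing parasites while gaining background, and see no change. Washing may leave that background behind, and cell-free blanks miss it. Success with miltefosine only reassures me about the reporter.

So I need parallel chamber slides. I will fix them, stain with Diff-Quik and count amastigotes under oil in 200–500 macrophages per culture. Percent infected times mean amastigotes per infected cell gives my index. My IC50s will come from nonlinear fits of 100 × (1 − treated index/vehicle index).

Can I keep any of the spreadsheet? Too little is known to borrow a cutoff, so I will dose uninfected macrophages at every concentration, wash them and read them. I will keep only doses where they stay within vehicle variation and infected wells show no upward trend.

I also need macrophage toxicity at the same exposure, because a CC50 close to my IC50 could mean I am simply harming the host.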